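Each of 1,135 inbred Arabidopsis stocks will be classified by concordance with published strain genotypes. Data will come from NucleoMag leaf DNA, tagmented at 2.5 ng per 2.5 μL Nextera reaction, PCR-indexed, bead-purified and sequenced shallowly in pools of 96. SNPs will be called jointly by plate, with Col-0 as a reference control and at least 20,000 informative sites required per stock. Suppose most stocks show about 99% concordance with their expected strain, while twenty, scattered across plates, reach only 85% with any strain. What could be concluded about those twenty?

Let's size the gap first. Most stocks disagree with their reference at 1% of sites, and these twenty disagree at 15%. Across 20,000 sites, that is about 3,000 mismatches against 200, far beyond sampling noise. Their scattering among successful samples also argues against a plate-wide calling fault.

Could stray DNA make a correct stock look like this? Our 2.5 ng input contains roughly 17,000 haploid genomes, and shallow reads sample them approximately in proportion. If a contaminating strain differs at, say, a third of the scored sites, 2% contamination costs us only about one point. Losing fourteen needs foreign DNA in the tens of percent. Traces from handling will not do that. We would need a gross accident, such as two leaves in one well, in each affected sample.

A simple swap with another panel strain does not fit either, because we would then see about 99% concordance with that strain.

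So we conclude that these twenty fail authentication: the sampled material is not a pure match to its expected strain or any other in the panel. The likeliest explanations are outcrossing, mixed material or strains absent from the database, and the 85% best hit is not an identification. We can separate these by examining heterozygosity and genotyping fresh single plants before discarding any stock. An unlisted inbred will remain homozygous and unmatched, an outcross will show heterozygosity or parental blocks, and a mixture will resolve into its component strains.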